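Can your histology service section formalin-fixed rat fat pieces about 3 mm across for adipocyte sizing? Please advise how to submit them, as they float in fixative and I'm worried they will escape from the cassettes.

I'm an AI assistant and can't accept samples, but 3 mm pieces of fixed rat fat are routine for a histology service and suit adipocyte sizing well. Ask for paraffin processing and H&E, and check whether they prefer tissue in tubes or already in cassettes.

Floating is normal for fat. To prevent escapes, use fine-mesh biopsy cassettes, or fold each piece in formalin-wetted lens paper or a biopsy bag inside a standard cassette. Foam pads also work, but can squash the cells if packed tightly. Use one cassette per animal and depot, labeled in pencil because processing solvents remove most inks. If you'd rather not load them yourself, send them in well-filled screw-cap tubes.

Fix in 10% neutral buffered formalin for 24 to 48 hours at room temperature, using about 20 times the tissue volume. Lay soaked gauze on top to hold everything under, since exposed fat fixes poorly. Then transfer to 70% ethanol, unless the service prefers formalin, and deliver in a leakproof container with secondary packaging. Keep fixation times similar between groups so that shrinkage is comparable. Pieces that have already sat longer in formalin should still be fine for sizing.

On the request form, list the sample IDs, species, depot, fixation time and current solution. Ask for a fatty tissue processing schedule, with all groups processed together, and 5 µm sections at three levels at least 100 to 150 µm apart to limit measuring the same cells twice. Request a few unstained spares and, if available, 10x or 20x slide scans. Avoid frozen sections unless you need lipid staining, as fat cuts poorly in a cryostat.

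Have them cut one trial block first. Torn membranes or a soft center usually mean inadequate fixation or wax infiltration, which is easier to correct before the rest are processed. For sizing, measure at least 200 to 300 intact cells per rat, blinded, using Adiposoft in Fiji, and treat each rat as one replicate.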